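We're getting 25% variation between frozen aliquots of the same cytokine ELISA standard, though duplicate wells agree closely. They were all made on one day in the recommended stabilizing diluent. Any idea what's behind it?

My best bet is uneven mixing, either after thawing or before the standard was dispensed. Freezing concentrates protein into part of the tube, and duplicates drawn from one dilution will agree even if that dilution is wrong. Thaw completely, mix gently but thoroughly, and spin briefly before sampling.

First, though, check whether the aliquots were compared on different plates or days. Raw absorbance can easily shift 25% with development time and temperature. Other candidates are small volumes, which magnify pipetting error, evaporation and adsorption, and uneven storage history, such as refreezing or a frost-free freezer.

To separate these, run four to six well-mixed aliquots on one plate at a mid-curve concentration, making two independent dilutions from each with transfers of at least 10 µL. If everything agrees, the problem was thaw mixing or variation between runs. If dilutions from the same tube disagree, it's the pipetting. If they agree but the tubes differ, the aliquots really are different, and a trend with filling order would point to the original dispensing.

In that last case, start a new vial. Let it dissolve for at least 15 minutes with gentle mixing, then freeze single-use portions of 50 µL or more in low-binding screw-cap tubes at −80 °C, provided the kit allows freezing. Include a freshly reconstituted standard when you check the new batch.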